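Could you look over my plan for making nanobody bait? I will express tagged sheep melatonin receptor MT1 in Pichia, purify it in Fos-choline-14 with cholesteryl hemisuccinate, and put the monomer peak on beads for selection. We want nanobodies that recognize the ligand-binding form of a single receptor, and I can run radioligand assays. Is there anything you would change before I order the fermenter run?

Try adding 0.1% CHAPS. Human MT1 from Pichia then gives ligand-binding monomers, whereas Fos-choline-14 alone gives inactive ones and CHAPS-rich mixtures give oligomers or aggregates. If retained lipids are responsible, the sheep receptor could well benefit too.

Split a small membrane batch. Extract with 0.25% Fos-choline-14 plus 0, 0.1% or 1% CHAPS, then purify in 0.1% Fos-choline-14 plus 0, 0.1% or 0.5% CHAPS, respectively. Keep cholesteryl hemisuccinate throughout, at about a tenth of the detergent weight. Assay each monomer peak for binding, and make your bait in whichever condition supplies the most active monomer.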